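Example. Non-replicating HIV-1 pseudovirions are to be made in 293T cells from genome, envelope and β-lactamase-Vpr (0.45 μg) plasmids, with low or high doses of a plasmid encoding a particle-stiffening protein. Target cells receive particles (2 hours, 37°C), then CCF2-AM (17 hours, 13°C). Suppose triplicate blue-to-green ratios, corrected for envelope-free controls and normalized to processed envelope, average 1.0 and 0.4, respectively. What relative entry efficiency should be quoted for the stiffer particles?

The blue-to-green ratio reports β-lactamase delivered to the cytoplasm by fusion, with background and differences in processed envelope already accounted for. Could the stiffer particles simply carry less enzyme? To explain the result, they would need roughly 60% less per unit of envelope. Both preparations receive the same 0.45 μg of reporter plasmid, and Vpr is packaged through the p6 region of Gag, which is the same in both. Any general fall in expression from the extra plasmid would also lower envelope and be largely normalized out. A selective loss that large is therefore unlikely. Since 0.4/1.0 = 0.4, quote a relative entry efficiency of about 40%, a 2.5-fold reduction.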